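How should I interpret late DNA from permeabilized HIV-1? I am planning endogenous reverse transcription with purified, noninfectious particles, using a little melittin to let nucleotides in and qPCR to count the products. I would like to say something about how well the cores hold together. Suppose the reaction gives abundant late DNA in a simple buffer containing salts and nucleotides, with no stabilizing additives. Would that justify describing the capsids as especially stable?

Such data can arise just from light permeabilization. Below about 2.5 µg/mL melittin, HIV-1 particles can make late DNA without any added inositol hexakisphosphate (IP6), the cofactor that stabilizes the capsid. A good yield alone therefore cannot establish that your cores are unusually sturdy.

What sustains synthesis at those doses? Does remaining membrane shelter the core, or do the particles let nucleotides enter while keeping their own IP6? My best guess is that one or both contribute.

You can test your conditions directly.

First, prepare nuclease- and protease-treated particles at 50 nM capsid protein in 50 mM Tris (pH 7.5 at 37°C), 100 mM NaCl, 1.65 mM MgCl2 and 1 mg/mL bovine serum albumin. Supply 1.124 mM ATP, 323 µM GTP, 173 µM UTP and 25 µM CTP, plus 5.2 µM dATP, 4.6 µM dGTP, 6 µM dCTP and 8 µM dTTP.

Second, make six conditions by crossing 1, 2.5 and 10 µg/mL melittin with either no IP6 or 40 µM IP6. This pairing is the part that matters most. Add a tube with no melittin, and a tube with no dNTPs so that you can recognize carried-over plasmid.

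Third, leave everything at 37°C for 16 hours and run your late-product qPCR.

Finally, compare the two members of each pair. You want strong synthesis with IP6 and a clear fall without it. Keep a low dose if it delivers that. If the pair looks alike, try 10 µg/mL first. With purified particles lacking envelope protein, at the input above, that dose gives efficient reverse transcription that suffers when IP6 is withheld. A different strain, purification or peptide lot needs its own check, so treat those numbers as starting points for your material.

Hold back the claim of special stability until you have titrated, and make your measurements at a dose where the IP6 requirement is visible.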